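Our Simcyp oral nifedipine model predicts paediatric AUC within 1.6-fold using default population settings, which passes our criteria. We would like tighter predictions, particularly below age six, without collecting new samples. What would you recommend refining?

I would start with CYP3A4 ontogeny, after checking that your virtual subjects match the study's ages, weights and doses.

1. Compare the Salem and Upreti hepatic profiles. Upreti gives higher activity in young children, so it should help if you overpredict AUC. Enter the same intestinal curve in both runs, because v20 pairs Salem with a maturing gut and Upreti with a flat one (check your version).
2. Match the actual administration, including food and whether capsule contents or crushed tablets were given, particularly if Cmax is off.
3. Test intestinal CYP3A4 ontogeny separately, since gut extraction is substantial. Try maturing, flat and Upreti curves. The last lowers young children's exposure but may not hold for nifedipine, so check errors against age. Errors here shift AUC with little change in half-life.
4. Adjust albumin and unbound fraction if the patients had renal or liver disease, because nifedipine is highly bound.

Change one thing at a time, keep the verified adult compound parameters fixed, and check against a published dataset you haven't tuned to. If the observed AUC's confidence interval already includes your prediction, keep the defaults, as further tuning may only fit noise.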